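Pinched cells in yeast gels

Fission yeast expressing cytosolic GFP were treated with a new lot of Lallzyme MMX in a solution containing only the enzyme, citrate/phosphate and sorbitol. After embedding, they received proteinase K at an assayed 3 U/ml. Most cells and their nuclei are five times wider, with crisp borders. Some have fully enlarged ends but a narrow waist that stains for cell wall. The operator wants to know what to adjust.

A hasty diagnosis of insufficient proteolysis would waste GFP on extra proteinase K. That shortage can arise when inhibitors block Lallzyme's protease, which appears to assist mild homogenization. This solution contained no inhibitor, so the ordinary reading holds: leftover wall is pinching the cells.

1. Titrate the new Lallzyme lot until the stained waists disappear, because wall cannot swell with the gel.
2. Recheck the lowest proteinase K dose giving uniform expansion, because wall digestion has changed.
3. Exclude pinched cells from measurements, because their scale varies along their length.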